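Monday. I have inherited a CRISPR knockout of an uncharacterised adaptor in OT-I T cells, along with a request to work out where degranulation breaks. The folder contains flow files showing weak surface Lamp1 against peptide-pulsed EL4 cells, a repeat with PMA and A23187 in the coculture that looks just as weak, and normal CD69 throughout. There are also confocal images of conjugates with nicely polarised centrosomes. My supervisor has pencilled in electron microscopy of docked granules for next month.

What has actually been excluded? Proximal signalling looks an unlikely explanation, but the drugs cannot hold a T cell on its target. Integrins do that, and most of the secretion may depend on them. The images don't reassure me either, since they show only cells that managed to attach, and even talin-deficient cells polarise their centrosomes.

The missing sample is drugs without EL4 cells. I'll use 10 ng/mL PMA and 1 µM A23187 for 90 minutes, alongside unstimulated, target-only and combined wells. Combined Lamp1 minus drugs-only Lamp1 gives me what the target contributes. Losing just that would suggest poor contact, whereas a drop in a clearly measurable drugs-only response would favour secretion.

I also need conjugation by two-colour flow, scored as double positives over all T cells. If that is down, I'll test ICAM-1 adhesion and use DNA tension probes, because a cell can bind yet fail to pull.

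Reports from other groups don't all agree, so I'll verify the contact requirement here with 10 µg/mL anti-LFA-1 against an isotype. The electron microscopy can wait.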